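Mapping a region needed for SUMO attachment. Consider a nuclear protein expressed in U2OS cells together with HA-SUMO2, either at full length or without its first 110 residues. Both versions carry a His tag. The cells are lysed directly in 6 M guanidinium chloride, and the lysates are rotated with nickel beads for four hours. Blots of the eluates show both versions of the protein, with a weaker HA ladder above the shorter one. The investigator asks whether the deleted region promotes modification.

Any long incubation raises the question of what remains active in the tube. In a native mammalian lysate, a truncated protein may be degraded faster than its parent despite cold and an ordinary inhibitor cocktail. Whatever it carries is then underrepresented on the beads. Native pull-downs of this kind call for a survival check and, where needed, the proteasome inhibitor MG-132 in all lysates.

In the present example, the cells went directly into 6 M guanidinium chloride. This unfolds the proteasome and other cellular proteases, along with the enzymes that remove SUMO. The covalent conjugates persist, and the His tag still binds nickel. Adding MG-132 to this lysate would serve no purpose, and the standard analysis applies.

First, wash all samples identically under denaturing conditions, changing to a urea buffer before elution because guanidinium precipitates with SDS. Process cells expressing HA-SUMO2 without the His-tagged protein in parallel to measure background.

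Second, confirm that HA-SUMO2 expression is comparable between cultures. Precipitate the input samples to remove guanidinium before loading them.

Third, probe the eluates for HA and for the shared His tag, using unsaturated exposures. Measure the whole conjugate ladder, remembering that the shorter protein's ladder begins lower on the gel.

Fourth, subtract the background lane's HA signal over the same region and divide by the recovered His signal. Express the truncation's value as a fraction of the full-length value, and repeat with independent transfections.

A consistently lower value supports the conclusion that the first 110 residues promote SUMO modification in cells. The region might contain an acceptor lysine, recruit a modifying enzyme, or direct the protein to the right compartment. Point mutations and localization experiments are the usual ways to distinguish these possibilities.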